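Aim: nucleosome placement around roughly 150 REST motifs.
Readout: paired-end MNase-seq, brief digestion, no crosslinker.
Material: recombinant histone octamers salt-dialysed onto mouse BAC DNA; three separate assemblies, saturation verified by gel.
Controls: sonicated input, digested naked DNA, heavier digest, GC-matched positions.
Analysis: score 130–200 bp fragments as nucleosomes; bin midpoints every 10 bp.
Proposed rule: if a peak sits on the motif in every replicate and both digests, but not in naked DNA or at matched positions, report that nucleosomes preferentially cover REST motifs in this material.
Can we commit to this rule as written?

A REST motif spans about 21 bp and a nucleosome about 147 bp, so a particle covers the whole motif whenever its midpoint lies within roughly 60 bp of the motif centre. A 200 bp fragment carries about 50 bp of extra DNA, which displaces its midpoint from the dyad by about 25 bp at worst. That error and the 10 bp bins are both small beside the footprint, so a central peak does imply coverage.

The next quantity is the amount of anything else that could protect 130–200 bp. In nuclei, REST and its corepressors might survive a brief digestion and yield fragments of that size, though results on this differ between labs. Here their amount is zero, since the assemblies contain only histones and DNA. Incomplete histone particles mostly protect shorter lengths, and the verified saturation and heavier digest further limit their contribution. Octamer dissociation is slow beside a digestion lasting minutes, and there are no remodellers to drive rapid sliding, so crosslinking is unnecessary.

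The background is high, because one nucleosome per 180–200 bp already covers around three quarters of a saturated template. Mere coverage would therefore mean little. The rule, however, demands a concentration of midpoints that is absent at GC-matched positions, which measures preference above that background. With 150 motifs, a typical site contributes under one percent of the aggregate, while the small size of BAC templates makes deep coverage easy. Three assemblies address variation between preparations.

MNase cuts AT-rich DNA much faster than GC-rich DNA, a bias large enough to create peaks after size selection. Such a peak should also appear in naked DNA or at matched positions, and one caused by early release of accessible particles should fade in the heavier digest. The rule rejects both cases, while sonicated input accounts for unequal template representation.

Finally, the claim is confined to this material, so it requires no assumption about occupancy in cells. The rule can be adopted as written.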